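A routine step can disturb cells enough to distort the property being measured.

Primary blood vessel cells often express an introduced plasmid weakly, probably because they detect foreign DNA and mount a defence that suppresses it. The delivery itself would then make them seem poor producers.

Candida yeast mutants lacking the sugar trehalose die during ordinary dilution in saline, probably from osmotic shock. Colony counts then understate how many survived the intended test. In both examples, the procedure's contribution gets charged to the cells.

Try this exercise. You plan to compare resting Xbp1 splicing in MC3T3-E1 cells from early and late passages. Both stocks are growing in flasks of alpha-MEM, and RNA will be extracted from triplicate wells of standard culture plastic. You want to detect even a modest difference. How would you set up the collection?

Notice that a transfer precedes a supposedly resting measurement, leaving room for a reaction to the transfer.

| Case | Handling | Distortion |
|---|---|---|
| Vessel cells | DNA delivery | Expression low |
| Yeast | Dilution | Survival low |
| MC3T3-E1 | Replating | Splicing high |

Early collection could make both stocks look stressed and obscure their difference.

Changing the liquid helps the yeast, but replacing trypsin with EDTA does not help here. Passaging induces splicing as MC3T3-E1 cells attach and spread, with a peak near 6 hours and recovery by 24. Seed both stocks on identical plastic, wait at least 24 hours, and lyse them in their wells while subconfluent, at the same time since plating.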